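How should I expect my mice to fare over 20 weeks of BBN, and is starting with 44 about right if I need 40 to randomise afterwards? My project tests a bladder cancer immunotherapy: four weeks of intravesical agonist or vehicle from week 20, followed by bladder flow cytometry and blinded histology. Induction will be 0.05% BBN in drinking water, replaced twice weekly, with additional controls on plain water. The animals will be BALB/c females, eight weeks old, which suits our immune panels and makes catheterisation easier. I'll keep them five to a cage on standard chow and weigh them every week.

Forty from 44 allows four losses, about 9%, which is reasonable only if disease stays mild and largely confined to the bladder until week 20. That depends on where the carcinogen goes.

Twice-weekly replacement should keep the supply in the bottles reasonably steady. Shared bottles conceal individual intake, but randomising after induction spreads that variation across arms. Once swallowed, BBN is oxidised, mainly in the liver, to the carcinogenic metabolite BCPN, which the kidneys excrete.

What does that urine touch first? It bathes the renal pelvis and ureters, both lined with urothelium, before reaching the bladder. The bladder usually takes the most damage because it stores urine, but nothing about oral dosing restricts tumours to it. Susceptibility varies with strain and sex, and the familiar 20-week expectations rest largely on C57BL/6 males. Females generally develop bladder tumours more slowly, and your BALB/c females were chosen for reasons unrelated to where their tumours arise.

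What if the upper tract responds first? A small ureteral tumour can obstruct flow, causing hydronephrosis and, if both sides are affected, renal failure. Mice could look well for months and then reach humane endpoints around randomisation. Weekly weighing would catch late decline but could miss a blocked kidney entirely.

Would extra mice solve that? They would replace deaths, but survivors could still have little bladder cancer alongside tumours that an intravesical agonist cannot reliably reach. Bladder flow cytometry and histology would miss the disease making them ill. I cannot put a rate on this risk, but it threatens the whole experiment, which justifies a delay.

Do not commit to 44 yet. Take about ten BALB/c females through the same induction to week 20, then examine kidneys, ureters and bladder histologically, including those of any early losses. If bladder tumours predominate and the upper tracts are clear, proceed, sizing the cohort from the observed losses and tumour yield. If upper tract tumours or obstruction are common, move to C57BL/6 females, which preserves easy catheterisation, and allow for a longer induction.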